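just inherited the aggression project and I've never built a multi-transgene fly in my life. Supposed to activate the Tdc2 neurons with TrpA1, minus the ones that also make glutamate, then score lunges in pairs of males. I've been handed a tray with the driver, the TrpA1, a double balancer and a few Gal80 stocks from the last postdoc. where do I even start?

Start by finding VGlut-Gal80 in that tray. You want males carrying it with Tdc2-Gal4 and UAS-TrpA1, so Gal80 blocks activation in the glutamatergic cells.

1. Look up each insertion's chromosome in the lab records or FlyBase. You only need two transgenes in one stock, because the final cross supplies the third.
2. For two on different chromosomes, cross each to the double balancer, intercross, and select by markers. If they share a chromosome, recombine in females and confirm by PCR. Allow six to eight weeks, always using virgins.
3. Check the Gal80 meanwhile using UAS-GFP, comparing Tdc2 patterns with and without it. Many Tdc2 neurons are glutamatergic, so expect substantial loss. The right gene name doesn't guarantee enough Gal80 in every cell, so co-stain for VGlut, and try a second copy or another line if glutamatergic cells stay green.
4. Raise the final cross at 21 to 22°C to keep TrpA1 quiet. Include controls lacking each transgene, with matched backgrounds and a wild-type white gene, since white mutants fight poorly.
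5. Isolate males at eclosion for five to seven days. Aspirate same-genotype pairs, without CO2, into prewarmed arenas with food at 29 to 30°C.
6. Film for 20 minutes in the morning and score blind, aiming for 30 pairs per genotype, plus 22°C controls.

Have a fly colleague check your crossing scheme on paper first, and practise getting wild-type males to lunge while you wait.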